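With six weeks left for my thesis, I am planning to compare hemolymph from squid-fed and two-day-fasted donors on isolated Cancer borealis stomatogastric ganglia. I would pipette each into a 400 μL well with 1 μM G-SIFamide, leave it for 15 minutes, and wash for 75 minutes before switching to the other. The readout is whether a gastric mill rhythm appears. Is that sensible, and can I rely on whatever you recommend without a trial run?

Drop the switch and randomize each ganglion to one donor type. One incubation like yours largely stops the peptide from evoking that rhythm again. Expect a later test in fasted hemolymph to work about a tenth as often.

You need no trial run to adopt this design, because the suppression is established for your species, dose and delivery, and using first exposures avoids it. You can also rely on scoring long inferior cardiac bursts with pyloric interruptions and coordinated lateral gastric, anterior median and dorsal gastric firing. Pyloric speeding persists in suppressed ganglia, so it proves nothing about recovery.

Attempts to rescue the crossover would need testing. Shorter exposures are an open question. Superfusing 5 μM in saline reportedly gives repeatable responses, but whether flow or dose explains that is unsettled. To check a variant, give its strongest treatment twice across your planned wash, and also challenge time-matched ganglia first given only a control. A drop confined to the pretreated group means carryover.

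With six weeks, spend your ganglia on two independent groups.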